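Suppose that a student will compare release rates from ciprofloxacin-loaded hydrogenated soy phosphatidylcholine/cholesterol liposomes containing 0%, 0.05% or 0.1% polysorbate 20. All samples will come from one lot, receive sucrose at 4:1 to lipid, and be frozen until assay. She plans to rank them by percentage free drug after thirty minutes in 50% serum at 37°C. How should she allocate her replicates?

Variation between lots is the usual concern, but a single lot removes it from this comparison. More important is that a processing step lies between treatment and measurement. Whatever escapes during processing is counted in a later cumulative reading, where it can pass for speed. Here surfactant promotes leakage during freeze-thaw, so she would credit it with accelerating release, and replication would only tighten the wrong estimate.

Polysorbate 20, like Brij 30, tolerates freezing, whereas polysorbate 80 inexplicably agglomerates the lipid despite sucrose. Yet its main contribution is a burst. The encapsulated remainder crystallizes and releases at roughly half the unfrozen rate.

She should therefore assay every replicate at both zero and thirty minutes, and reserve some for unfrozen controls. With R as percentage free drug, she should compare 100 × (R30 − R0)/(100 − R0), reporting R0 separately as the burst. She can expect about 20% for each thawed group, against 40–50% for unfrozen liposomes.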